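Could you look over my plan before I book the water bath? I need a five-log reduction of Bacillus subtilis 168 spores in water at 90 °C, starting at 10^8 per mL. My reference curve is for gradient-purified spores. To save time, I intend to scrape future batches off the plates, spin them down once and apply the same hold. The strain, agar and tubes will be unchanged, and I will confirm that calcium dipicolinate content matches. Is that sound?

That hold could leave your new batches undertreated. Under these conditions, crude plate-grown spores die more slowly than purified ones, even when calcium dipicolinate matches. No correction factor is established, so compare the preparations before reusing the time.

1. Divide each of two independent harvests between your one-spin method and your gradient method, recording both.
2. Give the portions equal preheating and storage time, and adjust them to equal viable counts.
3. Collect survival curves side by side in water at 90 °C, all the way through five logs.
4. Read the five-log times directly. A curve can bend, which makes extrapolation from a D-value unreliable.

Budget several days, plus roughly a week for purification.

Should the times agree well within your safety margin, one curve will serve both preparations. Should the harvests disagree, follow the slower curve while you test more. If the preparations differ beyond replicate scatter, start by standardizing the cleanup and taking the hold from the slowest preparation you will use. Adopt that hold once you have verified it in your own tubes and bath.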